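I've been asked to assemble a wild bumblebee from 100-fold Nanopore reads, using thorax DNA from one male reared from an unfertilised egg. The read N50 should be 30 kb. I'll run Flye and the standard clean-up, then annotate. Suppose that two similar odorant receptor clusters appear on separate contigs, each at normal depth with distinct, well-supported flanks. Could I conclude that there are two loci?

Sequencing error comes to mind first, but it wouldn't create two distinct neighbourhoods, each supported at this depth.

Similar sequences on separate contigs also resemble what happens when an assembler is fed two versions of one place. In a very heterozygous diploid, the alleles fork the graph, so loci appear twice and contigs break. If one purge fails there, it's worth dropping the reads assigned to haplotigs, rebuilding until none is flagged, and choosing the best round.

All of that requires a second haplotype. A male from an unfertilised egg is haploid, so these clusters can't be maternal and paternal alleles, and there are no alternative-haplotype reads to remove.

Yes, that result would support two loci in this bee. I'll keep all the reads, assemble once, polish, and annotate both clusters.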